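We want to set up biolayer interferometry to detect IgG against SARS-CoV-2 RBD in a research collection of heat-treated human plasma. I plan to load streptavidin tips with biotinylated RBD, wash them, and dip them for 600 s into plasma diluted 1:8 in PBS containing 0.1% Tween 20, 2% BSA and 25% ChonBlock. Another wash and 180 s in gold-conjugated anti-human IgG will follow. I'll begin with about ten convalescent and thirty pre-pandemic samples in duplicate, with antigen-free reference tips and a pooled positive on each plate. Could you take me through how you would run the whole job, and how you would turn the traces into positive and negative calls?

My first thought is whether so much blocker could hide true positives. ChonBlock and BSA suppress weak, nonspecific adsorption, and would have to compete with high-affinity antibodies to mask RBD. That is unlikely, and 1:8 plasma is itself rich in protein, so I would keep the recipe. Heating can produce sticky aggregates, but clarification and the reference tips should handle those, provided both groups were heated alike.

I would spin the plasma, dilute it, and mix both groups across plates. After hydrating the tips for ten minutes, I would run at constant temperature and about 1,000 rpm, with a 60 s baseline, RBD loading to a consistent subsaturating level, a 60 s wash, 600 s in plasma, another 60 s wash and 180 s in conjugate. Washes and conjugate should use matching buffer, and each measurement gets a fresh tip.

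I would score the gold step, because the plasma step also registers other isotypes and matrix binding. I would zero each trace at the end of the preceding wash, average the last few seconds of detection, and subtract the same sample's antigen-free reference. The pooled positive establishes the signal's direction and lets me normalise plates.

The design should work as planned. I would call samples positive above the pre-pandemic mean plus three standard deviations, after checking for skew. I would repeat those with duplicates straddling the cutoff or high reference signals, and rerun plates whose pool drifts by more than roughly 20%. Most convalescent samples should separate clearly, and I would then fix the cutoff and confirm it on independent samples.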